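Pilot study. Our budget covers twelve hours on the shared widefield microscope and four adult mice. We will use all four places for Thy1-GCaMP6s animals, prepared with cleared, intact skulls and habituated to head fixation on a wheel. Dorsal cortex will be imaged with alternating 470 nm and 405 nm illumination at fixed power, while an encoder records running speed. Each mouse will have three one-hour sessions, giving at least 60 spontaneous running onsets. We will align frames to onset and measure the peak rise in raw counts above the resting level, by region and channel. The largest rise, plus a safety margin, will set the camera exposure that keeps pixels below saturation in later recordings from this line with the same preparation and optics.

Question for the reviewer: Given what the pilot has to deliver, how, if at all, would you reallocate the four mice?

The pilot has to deliver an exposure setting, so the relevant quantity is the total light reaching each pixel. Running changes blood volume and oxygenation as well as calcium, and it can move the brain slightly. In a study of neural activity, those contributions might justify giving a place to a GFP control mouse. Here they belong in the measurement, because a pixel saturates on total counts whatever their origin, and the later recordings will contain the same contributions. A GFP animal would have its own brightness and no calcium response, so it would say little about the headroom these mice need. A nonfluorescent animal would isolate autofluorescence, which is likewise already included in the raw counts.

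The 405 nm channel is an imperfect correction for blood absorption at 470 nm, but that also has no bearing on this result. No correction is being used to set the exposure, and each channel is assessed separately. Measuring by region likewise allows for uneven brightness across the cortex.

The more relevant question is whether the pilot represents the later recordings. The line, skull preparation and optics are the same, and illumination power is fixed, which removes the obvious reasons for the calibration to fail. What remains is mainly variation between animals in expression and skull clarity, together with occasional events larger than those sampled. Three sessions and at least 60 onsets should give a reasonable view of running responses, and the safety margin is there for the unsampled extremes. Four mice cannot define the population maximum, but replacing one would weaken the estimate of precisely the variation that matters. The twelve sessions also use the microscope allowance exactly.

I would not reallocate any of the mice. I am confident that four Thy1-GCaMP6s animals are the best use of these places for choosing an exposure that accommodates the resting level, the largest rise and the margin. The pilot should go ahead as proposed.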